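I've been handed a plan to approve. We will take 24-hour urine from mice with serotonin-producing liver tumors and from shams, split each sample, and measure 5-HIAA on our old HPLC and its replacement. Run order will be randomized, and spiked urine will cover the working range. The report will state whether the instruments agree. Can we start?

A metabolite in this model makes me pause, because a signal requiring an extra step can hide activity upstream. Colony counts can likewise miss bacteria that escape dependence on a cell-wall supplement, probably because fragile survivors burst on ordinary plates.

In these mice, 5-HIAA can stay near sham levels despite valve remodeling, possibly because serotonin leaves by another pathway. Experience varies among labs, so to establish hormone excess I'd check ln(serotonin/creatinine) too.

That error, though, requires an inference from 5-HIAA back to serotonin, and we're making none. Whatever the mouse did with its hormone, both halves of a sample contain the same 5-HIAA concentration. Even identical group means couldn't change whether the machines agree. I'll approve the plan as written and plot the paired differences against their means.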